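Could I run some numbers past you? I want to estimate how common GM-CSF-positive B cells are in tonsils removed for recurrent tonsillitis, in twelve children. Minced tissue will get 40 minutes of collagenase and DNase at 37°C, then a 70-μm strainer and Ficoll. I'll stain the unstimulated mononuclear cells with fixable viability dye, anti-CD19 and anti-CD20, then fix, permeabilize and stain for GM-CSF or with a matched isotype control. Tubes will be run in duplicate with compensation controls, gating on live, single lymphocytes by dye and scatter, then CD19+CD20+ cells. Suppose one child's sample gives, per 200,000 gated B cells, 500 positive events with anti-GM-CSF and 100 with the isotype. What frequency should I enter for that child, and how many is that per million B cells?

Your stained tube gives 500 in 200,000, or 0.25%, and the isotype gives 0.05%, leaving 400 excess events. Counting error on that difference is about the square root of 600, or 25 events, so the signal is well clear of chance.

With a population this rare, I'd ask whether other cells could supply those 400 events. T cells and monocytes lack the combination of CD19 and CD20, and mature plasma cells largely lose CD20. The likeliest way in is a T cell stuck to a B cell that escapes your singlet gate. Suppose, roughly and generously, that 1% of gated events are such pairs and 1% of those unstimulated T cells contain GM-CSF. That contributes 20 events, a twentieth of your signal. Monocytes are scarce in tonsil and mostly excluded by scatter, while dead cells are removed by the dye. Contamination is unlikely to change the figure appreciably.

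The 40 minutes at 37°C is comparable to the time a cytokine takes to be secreted, so some cells could lose signal during preparation. That limits extrapolation to the intact tonsil, but it doesn't alter the frequency measured in your isolated cells.

Enter 0.20% of B cells, which is 2,000 per million B cells, recorded as isotype-subtracted GM-CSF positivity in unstimulated isolated cells. The approximate 95% interval from counting alone is 0.18–0.22%, or 1,800–2,200 per million.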